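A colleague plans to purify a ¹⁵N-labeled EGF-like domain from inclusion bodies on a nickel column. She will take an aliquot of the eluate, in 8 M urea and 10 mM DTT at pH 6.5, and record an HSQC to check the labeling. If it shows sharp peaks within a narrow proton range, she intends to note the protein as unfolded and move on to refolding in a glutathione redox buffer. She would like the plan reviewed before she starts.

Her reading would be correct, and the plan needs no extra step. Clustered peaks deserve suspicion when they come from a domain that has already been refolded and returned to native buffer. TGM-D1 at that stage gives mostly random-coil signals, but shows many dispersed ones at 20 μM in 10 mM CHAPS. That is a reason to record a similar refolded domain under those conditions before giving up on it.

This aliquot, however, will still contain 8 M urea and a reducing agent. An EGF-like domain depends on its disulfides, and these conditions are chosen to keep the chain reduced and unfolded. A narrow amide range is exactly what she should expect. Adding CHAPS to the denatured sample would tell her nothing useful about whether it can fold later.

She should remove the DTT, dilute into the redox buffer, allow the disulfides to form, and purify the monomer. The fold can then be judged from a fresh HSQC in native buffer. I recommend going ahead with the refolding as written.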